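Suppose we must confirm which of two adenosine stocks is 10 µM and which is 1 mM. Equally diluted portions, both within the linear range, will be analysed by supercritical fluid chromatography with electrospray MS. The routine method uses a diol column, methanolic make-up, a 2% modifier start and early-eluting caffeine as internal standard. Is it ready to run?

The reference is read under different conditions from the analyte, so it may vary separately and distort the ratio. Calcium imaging suffers likewise when its two fluorescence signals fade unequally. Here, caffeine's area may well scatter by about 15% in the CO2-rich eluent, probably through spray pulsing. For close quantification, that would justify starting a few points below the modifier level that adenosine needs.

To change a decision, however, the error must rival the difference being judged, and these stocks differ a hundredfold. Such scatter cannot reverse their order. Run the method as written, with its 2% start, and assign the larger ratio to the 1 mM stock.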